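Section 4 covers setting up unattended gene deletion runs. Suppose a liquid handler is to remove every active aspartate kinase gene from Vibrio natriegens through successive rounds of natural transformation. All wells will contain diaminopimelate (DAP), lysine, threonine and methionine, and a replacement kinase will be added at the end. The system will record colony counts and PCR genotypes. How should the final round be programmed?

The usual program trusts supplements to sustain the mutant, but deleting this species' last active kinase returns no mutants despite them. The cause is unknown, and only one background supplies the limited evidence.

Program parallel supplemented empty-vector wells and wells already expressing a kinase copy lacking the guide target and homology arms. Confirm chromosomal deletions by PCR. If both sets fail, check editing and expression. Unless the fed wells deliver DAP-dependent mutants, schedule the replacement before the last deletion, a standard tactic still unproven here.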